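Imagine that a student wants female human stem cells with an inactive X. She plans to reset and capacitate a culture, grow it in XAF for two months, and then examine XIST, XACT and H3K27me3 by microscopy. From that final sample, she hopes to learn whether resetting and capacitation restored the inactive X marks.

1. What might she wrongly conclude from the final sample alone?

She might decide that the marks never returned, when they had returned and then been lost. In chemically reset H9-EOS cultures, about nine cells in ten carry them after capacitation. They then fade faster in XAF than in E8, and bulk XIST is gone after about seven weeks in XAF.

2. Which nuclei should she count as eroded?

She should count those missing both the XIST cloud and the H3K27me3 domain, using RNA-FISH combined with immunostaining. Counting by XACT could overstate erosion, because an X with both marks can still express it.

3. How should she change her plan?

She should bank cells after capacitation and score the marks then, at three weeks and at harvest. A different line or resetting method also calls for a small XAF culture, sharing the batch and passaging reagent, with comparisons at three and seven weeks before she trusts long expansion. Above all, she should grow the main culture in E8 and harvest early, since erosion can occur even there.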